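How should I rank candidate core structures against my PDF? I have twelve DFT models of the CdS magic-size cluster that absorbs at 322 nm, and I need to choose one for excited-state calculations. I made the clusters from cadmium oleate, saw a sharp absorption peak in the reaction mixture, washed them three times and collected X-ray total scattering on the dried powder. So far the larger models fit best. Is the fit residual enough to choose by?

A powder's PDF sums everything present after workup, and washing oleate-capped clusters can create ordinary quantum dots, whose longer correlations favor larger models. Before ranking, remake the powder using phenylacetic acid in the cadmium precursor. Control temperature through drying, storage and scattering, because even powders can switch from the 322 to the 311 nm isomer at 15 °C, and back at 50 °C. Results differ between labs, so compare absorption before washing and after scattering. Fit only samples with an unmoved peak and no new absorption at longer wavelengths.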